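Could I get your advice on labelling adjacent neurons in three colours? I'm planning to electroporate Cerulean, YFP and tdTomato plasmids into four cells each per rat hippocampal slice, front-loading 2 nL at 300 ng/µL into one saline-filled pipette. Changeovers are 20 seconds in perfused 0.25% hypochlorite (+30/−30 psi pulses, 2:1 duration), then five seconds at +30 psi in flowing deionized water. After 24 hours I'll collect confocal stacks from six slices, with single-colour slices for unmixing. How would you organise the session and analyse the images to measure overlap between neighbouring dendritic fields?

The images report fluorescence in each channel, so false overlap could arise if one neuron expressed two plasmids through carryover. That is unlikely with this wash. Hypochlorite rapidly destroys DNA, the pressure cycle gives net outflow, and the final expulsion in flowing water clears residual bleach. Meaningful carryover would also be recognisable, because the previous colour would fill the same soma and follow every branch.

Spectral bleed-through, particularly between YFP and tdTomato, would likewise produce matching branches in two channels even if the fields never met. Sequential excitation and the single-colour slices should handle this. Real overlap appears as distinct branches traceable to different somata.

Projection is a larger source of false overlap, since dendrites tens of micrometres apart in depth can seem to cross. The measurement should therefore be made in three dimensions.

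The plan should work as described. Map four well-separated trios per slice, with one cell of each colour per trio, so that same-colour arbors remain distinguishable. Electroporate all four cells of one colour promptly after loading, wash, reload and check resistance before the next colour. The six slices can cover all six colour orders. At 24 hours, collect unsaturated, tiled stacks at roughly 0.5 µm steps, using identical settings for the reference slices and checking that distal tips are visible, especially in the dimmer Cerulean cells.

Subtract background, register and unmix the channels, confirm that each soma has one colour, and trace each arbor from its soma. Define each field by expanding its skeleton by a fixed radius, such as 10 µm, and report shared volume divided by combined volume for each pair. Also report the fraction of each cell's dendritic length lying within a range of distances of its neighbour. Treat apical and basal arbors separately and plot overlap against soma separation. These values measure shared territory and do not establish synaptic contact.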